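Slow progress and no progress look alike to an observer who stops too soon.

Toxoplasma parasites are counted by the holes they clear in a sheet of cells. Certain repair-deficient mutants survive the drug atovaquone but make holes so late that the usual count, within a week, misses them. They need about twelve days.

Similarly, leaves given genes for a bioplastic may yield nothing on days three to five, when fluorescent marker proteins peak. Polymer is measurable on day thirteen after a second gene delivery, probably in part because it accumulates slowly. Both schedules were borrowed from something quicker.

Worked case.

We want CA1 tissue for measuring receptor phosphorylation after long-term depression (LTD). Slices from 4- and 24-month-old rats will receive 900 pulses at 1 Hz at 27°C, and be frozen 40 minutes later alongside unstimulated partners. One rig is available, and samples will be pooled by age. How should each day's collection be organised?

The aged slices stand where the mutants and the polymer stood, and the deadline is the interval between dissection and stimulation. With a conventional short rest, we would freeze tissue that had undergone little LTD, and might blame flat blots on defective signalling. Postponing the freezing is not the equivalent of a later harvest, because here the delay is needed before the stimulus.

The ability to express 1 Hz LTD builds for hours after slicing, and aged tissue trails. Even at a matched four hours it manages half the adult depression or less, yet it nearly draws level by six.

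Pilot both ages to confirm where LTD stops increasing. Then hold slices at 28–30°C and begin trains 5–7 hours after dissection, budgeting two stimulated slices daily. Balance those times between ages, and freeze each unstimulated partner at the same hour.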